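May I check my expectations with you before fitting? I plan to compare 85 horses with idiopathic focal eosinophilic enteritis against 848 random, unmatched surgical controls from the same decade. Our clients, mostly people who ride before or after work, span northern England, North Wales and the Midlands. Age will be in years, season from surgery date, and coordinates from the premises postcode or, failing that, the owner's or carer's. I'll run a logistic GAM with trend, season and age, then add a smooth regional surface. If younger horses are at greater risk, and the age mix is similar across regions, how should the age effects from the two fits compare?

The step that could quietly do more than intended is your postcode fallback, since it locates a person who may live away from the horse. To distort a regional surface, though, many points would need to move by tens of kilometres, or be shifted differently for cases and controls. People who ride before or after work generally keep their horses within a short drive, and only some records need the fallback. That may blur local detail, but it is small against your catchment and has little route to the age estimate.

Adding the surface also changes what the age odds ratio means, because it now compares horses at the same location. In logistic regression, adding a real predictor can move other coefficients away from zero even without confounding. A substantial shift would need location to explain a large share of the variation in case status, whereas moderate clustering should produce a change well within the uncertainty from 85 cases. With a similar age mix across regions, there is also little geographical confounding for the surface to remove.

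You should therefore expect much the same age effect from both fits, with odds falling as age increases. That means a per-year odds ratio below one, or a similarly declining curve if you smooth age. The spatial fit may give a slightly stronger effect and a slightly wider interval, and it can reveal a clear regional pattern without explaining away the higher risk in younger horses, relative to your other surgical patients.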